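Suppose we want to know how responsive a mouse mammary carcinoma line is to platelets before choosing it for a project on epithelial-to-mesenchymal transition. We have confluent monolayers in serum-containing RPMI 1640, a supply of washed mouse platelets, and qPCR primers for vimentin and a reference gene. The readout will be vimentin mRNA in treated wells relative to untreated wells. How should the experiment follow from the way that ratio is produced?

RPMI 1640 is formulated with only about 0.4 mM calcium, against about 1.8 mM in DMEM, and that difference shapes the design.

Begin with the ratio. It describes cells meeting platelets in a particular medium, so a small value need not reflect the limit of the cells. When confluent human TE11A carcinoma cells receive washed human platelets in serum-containing DMEM, 2 mM of the calcium chelator EGTA strengthens vimentin mRNA induction while leaving baseline expression alone. Ordinary medium gives a response there, but understates it. That gain is not established for mouse cells, mouse platelets or RPMI, so here it is something to try.

Next derive the dose. EGTA binds calcium about one to one, which gives the rule: starting EGTA concentration ≈ calcium concentration of the medium. Thus 2 mM is roughly equimolar in DMEM but a large excess in RPMI. Excess matters, since more than 3 mM almost abolishes the TE11A response in DMEM.

Finally, a ratio can change through its numerator or its denominator, so each medium needs its own baseline. The procedure follows.

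1. Look up your medium's calcium and match it with EGTA, treating this as a starting dose to adjust.
2. On one plate, assign replicate wells to ordinary medium and to EGTA medium, each with and without platelets from a single preparation.
3. Give the confluent cells fresh medium, add EGTA where assigned, and add platelets straight away. Borrow the TE11A density of about 2 × 10⁷/mL.
4. Incubate for 18–20 hours with the EGTA present, rinse off the platelets, and harvest RNA.
5. Normalize vimentin to the reference gene, and divide each platelet value by its matching no-platelet value. Compare the two baselines as well.

If EGTA raises induction beyond the replicate scatter and leaves the baseline unchanged, adopt it. Otherwise, continue in ordinary medium.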